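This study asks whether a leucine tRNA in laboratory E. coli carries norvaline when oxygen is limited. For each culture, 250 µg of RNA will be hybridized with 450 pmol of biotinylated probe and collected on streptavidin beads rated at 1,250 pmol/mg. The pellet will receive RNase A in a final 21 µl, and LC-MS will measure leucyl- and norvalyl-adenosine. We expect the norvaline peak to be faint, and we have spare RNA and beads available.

Each capture will start with 0.45 mg of beads, calculated as 1.25 × 450 ÷ 1,250. We will add none as insurance: at this digest volume, a doubled pellet may leave less than half the signal and hide norvaline altogether. If sensitivity is inadequate, all cultures will move to 500 µg of RNA.

Support for this bead amount is thin, so pooled RNA will first be assayed in triplicate at half, equal, and double that mass. The lowest loading that nearly maximizes the leucyl-adenosine response will apply throughout.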